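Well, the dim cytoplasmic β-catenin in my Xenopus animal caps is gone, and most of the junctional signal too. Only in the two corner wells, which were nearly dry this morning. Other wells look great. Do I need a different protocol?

No, your protocol is fine, as the other wells show. Those two corner wells almost certainly lost their signal because they dried down. Corners evaporate fastest, and drying damages the tissue and its epitopes and leaves antibody coverage uneven. The faint cytoplasmic pool would be the first thing to disappear, followed by the brighter junctions.

Exclude the caps in those wells and note drying as the reason, since their low β-catenin can't be read as a biological result. Rehydrating and restaining may bring back some junctional signal, but it won't make them comparable with the rest. If they held the only caps for a condition, repeat that condition with its own control.

Next time, use the inner wells and fill the surrounding ones with water or PBS. Seal the plate with adhesive film or Parafilm and put it in a closed box with wet paper towels for overnight steps at 4 °C. Use enough solution to keep the caps submerged through the whole tilt of the rocker, roughly 300 to 500 µl in a 24-well plate, and leave a little liquid over them during washes. If antibody is scarce, 100 to 200 µl in small capped tubes works well. Meanwhile, go ahead and image the good wells.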